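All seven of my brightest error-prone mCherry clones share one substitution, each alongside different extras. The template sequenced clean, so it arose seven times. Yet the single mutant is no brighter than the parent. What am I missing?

It probably arose only once and was common in your library before you screened. Sanger sequencing can miss a template variant below roughly 15 to 20%, and amplification or cloning bottlenecks can let such a variant, or an early PCR error, dominate. Its descendants each collect their own extras, so a clean template doesn't establish seven independent origins. That leaves three explanations for the brightness:

1. The substitution is a passenger that is common in your library, and the extras do the work. Sequence 10 to 20 unselected clones, picked without regard to color, since resequencing the template won't give you the starting frequency. Finding it in many of them supports this, while its absence suggests real enrichment. A silent change shared by all seven would also point to one ancestor.

2. It helps only in combination, perhaps by stabilizing otherwise disruptive changes. Revert it in your two brightest clones. If they dim, keep it and test the extras on that background. If they don't, test the extras in the parent, starting with any that cluster in one region.

3. The clones are bright for another reason, such as plasmid copy number, colony age or a silent change that raises expression. Compare their DNA sequences with your single mutant, and reclone the inserts into fresh vector.

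I'd start with the reversions and unselected sequencing together. Compare fresh transformants in triplicate, reading fluorescence per OD after equal maturation time. Measure density at 700 nm, since mCherry absorbs at 600.

If one lineage does dominate, build the next library from about eight separate PCRs, each from a different verified template colony. Cloning them separately lets you recognize truly independent hits.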